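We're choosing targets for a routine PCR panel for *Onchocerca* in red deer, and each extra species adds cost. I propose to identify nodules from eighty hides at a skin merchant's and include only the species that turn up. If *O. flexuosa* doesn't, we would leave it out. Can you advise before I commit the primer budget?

That survey could drop *O. flexuosa* from your panel even if it is common. Its nodules remain on the skinned red deer, while those of *O. jakutensis* travel with the hide, a pattern noted by eye and not established by counts. Move your sampling to a game handling plant. For each deer, identify nodules from the inner hide (lower back and thighs) and from the carcass fascia (shoulder blades to sacrum, plus thighs). Keep *O. flexuosa* in the budget, and choose your targets from the combined findings.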